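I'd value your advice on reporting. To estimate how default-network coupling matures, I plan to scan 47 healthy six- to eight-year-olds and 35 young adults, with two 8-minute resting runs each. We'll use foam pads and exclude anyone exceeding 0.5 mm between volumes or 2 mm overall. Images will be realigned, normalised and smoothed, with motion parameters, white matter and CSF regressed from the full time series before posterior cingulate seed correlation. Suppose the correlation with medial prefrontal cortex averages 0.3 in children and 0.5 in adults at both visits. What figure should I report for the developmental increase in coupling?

The subtraction gives 0.2, but calling that development requires the procedure to treat both groups alike, and young children usually move considerably more than adults. Foam pads reduce movement without equalising it. Your exclusion limits remove the worst cases but admit repeated movements of 0.2–0.5 mm, which can change the signal by as much as the roughly 1% fluctuations you are correlating.

Realignment restores position but cannot undo spin-history effects or movement within a volume. Smoothing spreads those errors among neighbouring voxels. Regressing motion parameters, white matter and CSF removes only part of the artefact, and using the full time series keeps every damaged volume. What remains tends to favour short-range correlations over long-range ones, and posterior cingulate to medial prefrontal cortex is a long-range pair, with its frontal end particularly exposed to nodding. Shared global artefact can push the other way, but a lowered correlation in children is the likelier result. A bias of roughly 0.05–0.1 is plausible and would be a quarter to half of your difference. Agreement between visits is no protection, because the same children tend to move each time.

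Normalisation could also misplace the seed in children if you use an adult template. By six to eight, however, the brain is near adult size, and the mismatch should be small relative to these broad, smoothed regions.

I would report 0.2 only as the observed group difference, about 0.24 in Fisher z. The developmental increase is probably smaller, and its size cannot be recovered from these means. Compare framewise displacement between groups, censor volumes above about 0.2 mm along with their neighbours, and exclude them from the nuisance regression too. Then compare motion-matched groups with equal amounts of retained data, ideally at least five minutes each. Report the difference that survives, with its confidence interval, after checking that coupling no longer tracks motion within each group.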